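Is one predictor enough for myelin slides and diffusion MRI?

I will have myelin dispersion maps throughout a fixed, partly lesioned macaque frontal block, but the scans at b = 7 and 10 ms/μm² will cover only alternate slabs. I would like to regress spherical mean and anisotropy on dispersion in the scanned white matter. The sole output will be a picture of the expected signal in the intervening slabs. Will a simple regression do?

Yes. The time to worry is when you use the slopes to decide which biophysical parameter myelin dispersion represents. In tissue like yours, a one-predictor fit attributes it to extra-axonal signal replacing intra-axonal signal, whereas fitting density and dispersion from myelin and Nissl stains together attributes it to fibre dispersion.

You only want the expected signal in neighbouring tissue. For that, the total association is exactly what you need. If highly dispersed voxels also tend to have less myelin, your slope carries that information into the prediction, where it is useful.

Align the stain maps with the scanned slabs and mask the white matter. For each shell, fit spherical mean = a + c × dispersion, and fit a separate line for anisotropy. Look at the residuals for curvature, and estimate prediction error by leaving out one whole slab at a time, since adjacent voxels resemble each other. Include both lesioned and intact voxels so that the fit covers the range you will predict. Then apply the lines to the unscanned slabs and make your picture.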